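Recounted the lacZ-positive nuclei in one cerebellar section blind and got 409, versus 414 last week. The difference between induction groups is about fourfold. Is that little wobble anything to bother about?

No, that's very good agreement. Five nuclei out of about 410 is just over 1%, the sort of difference you get from a few faint or touching nuclei being called differently on different days. It has no bearing on a fourfold effect.

Keep the original count so that this section is treated like all the others, and note the blind recount as a repeatability check. There's no need to hunt down the five nuclei or count it a third time.

The variation that matters is between animals, since induction efficiency usually differs far more from mouse to mouse than your counts do from week to week. Use sections from matched cerebellar levels, combine them into one value per animal, and plot those values with the number of animals as your n.

If you'd like a repeatability figure for the methods, recount five or so coded sections drawn from both groups and report the average percentage difference. Otherwise, carry on counting just as you are.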